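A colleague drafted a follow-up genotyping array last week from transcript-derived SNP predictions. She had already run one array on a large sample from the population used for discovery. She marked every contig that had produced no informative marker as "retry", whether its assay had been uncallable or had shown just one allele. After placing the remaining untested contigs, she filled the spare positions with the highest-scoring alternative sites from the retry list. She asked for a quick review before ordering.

Sorting one retry list by design score is common practice, but it merges two groups with different prospects. The score estimates whether an assay will work and cannot tell whether the predicted variant exists. Where the first site showed one allele, misleading reads or a rare haplotype may be responsible for the alternative site as well. Where it was uncallable, the cause was probably confined to the oligo sites.

She should restore the two labels before ordering. Contigs with uncallable assays belong alongside the untested ones, with new oligos placed away from the old. Single-allele contigs should receive only leftover positions, even when they outscore the others. Scores can then help her choose within each group.

For planning, she can apply her original markers-per-assay rate to untested and uncallable contigs, and reduce it by about a third for single-allele contigs. Support for that exact reduction is slight. She should therefore keep the labels in the results file and compare assay success and polymorphism between groups, using binomial confidence intervals, before designing another array.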